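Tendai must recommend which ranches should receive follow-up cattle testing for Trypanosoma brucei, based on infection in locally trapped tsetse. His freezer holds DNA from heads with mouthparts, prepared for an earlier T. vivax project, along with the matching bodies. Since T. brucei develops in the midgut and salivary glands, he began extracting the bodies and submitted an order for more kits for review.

Tendai should screen his existing head extracts by ITS1 PCR and rank ranches on those. Heads contain foregut and salivary ducts, and yield T. brucei far more often than dissection would predict, alongside T. vivax, T. congolense and, by separate PCR, Sodalis. Bodies would confuse infection with recent feeding, because ingested trypanosome DNA reportedly persists in abdomens for up to eight days, versus 24 hours in heads. Those figures rest on thin evidence, so the bodies already extracted make a useful paired check. A positive head still does not prove transmissibility.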